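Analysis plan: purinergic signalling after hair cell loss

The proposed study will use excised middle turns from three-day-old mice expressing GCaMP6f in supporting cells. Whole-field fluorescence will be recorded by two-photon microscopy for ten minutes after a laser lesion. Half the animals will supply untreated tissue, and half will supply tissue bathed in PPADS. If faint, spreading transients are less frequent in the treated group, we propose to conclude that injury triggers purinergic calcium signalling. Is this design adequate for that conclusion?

The design needs two amendments, of which the more important is an indicator-free comparison. Immature mouse cochlea can brighten transiently without any indicator, and PPADS reduces that activity outside the immediate post-ablation response. Fewer transients under the drug would therefore not show that they were calcium signals.

We will first lesion several sites in about three indicator-free, three-day-old mice. Their movies will be acquired and processed identically, and their raw fluorescence changes compared with those in GCaMP6f tissue.

Second, PPADS will be tested within each cochlea, since pooling animals can conceal its effect. A drug-free lesion will be followed by one in 100 µM PPADS, at a fresh site tens of microns more apical. Other cochleae will receive two drug-free lesions. These pairs test drug sensitivity but cannot identify the light's source.

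Whole-field analysis will be retained if indicator-free brightening proves negligible. Otherwise, we will run indicator-free tissue through every condition, including PPADS, analyse only cells verified by GFP immunostaining, and attribute only their clear excess to calcium.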